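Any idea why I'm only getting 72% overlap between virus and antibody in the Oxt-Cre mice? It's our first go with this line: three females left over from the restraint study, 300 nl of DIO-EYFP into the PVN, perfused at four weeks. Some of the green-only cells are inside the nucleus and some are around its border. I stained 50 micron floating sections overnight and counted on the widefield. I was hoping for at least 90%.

My best bet is that staining and counting are missing oxytocin cells, with some viral leak possibly adding to it. I'd check in this order:

1. Antibody may not reach the middle of 50 micron sections overnight, while EYFP is visible throughout. Take confocal stacks of your existing slides. If overlap is high at the surfaces and falls centrally, restain for 48 to 72 hours at 4°C with 0.3% Triton, or cut at 30 microns.
2. Weakly stained parvocellular neurons are easily missed beside bright magnocellular ones, and thick green dendrites can pass for cells. Count only somata with a DAPI nucleus, and check persistent negatives with Oxt in situ hybridization.
3. DIO vectors can leak at high titer, and 300 nl spreads beyond the PVN, which could explain the border cells. Inject two Cre-negative littermates identically. If they show green cells, try 100 to 150 nl at around 1e12 to 3e12 vg/ml, or another prep.
4. Cells may have reduced their oxytocin since recombination, while EYFP stays on. Restraint is a less likely influence four weeks later, but include naive mice next time.

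If Cre-negative mice are blank and green cells in naive animals still lack Oxt RNA, probe for Cre to look for ectopic expression. I wouldn't give up on the line before then.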